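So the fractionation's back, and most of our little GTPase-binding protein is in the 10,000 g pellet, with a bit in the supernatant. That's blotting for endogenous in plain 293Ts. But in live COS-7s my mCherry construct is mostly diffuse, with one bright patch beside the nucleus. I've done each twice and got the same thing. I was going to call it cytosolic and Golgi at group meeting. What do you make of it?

I'd hold off on "cytosolic and Golgi", because the two results disagree. A mostly cytosolic protein should stay in the supernatant at 10,000 g. That pellet is typically rich in mitochondria and lysosomes, with some ER and Golgi, so it doesn't identify a compartment either. I'd give the endogenous result more weight for now, and consider these in order:

1. The construct may be misleading you. Overexpression can saturate the GTPase's binding sites and leave the excess diffuse, or the bulky tag may block targeting, so that even a mitochondrial protein could appear at the Golgi. Look at the dimmest cells, use five to ten times less plasmid, and try tagging the other end or swapping mCherry for myc.

2. The patch may not be Golgi. Recycling endosomes, aggresomes and lysosomes all gather there, and mCherry stays fluorescent in lysosomes. Costain for GM130 and LAMP1, with mCherry alone as a control, and switch to mEGFP if it's lysosomal.

3. The pellet may contain unbroken cells or insoluble protein. Preclear twice at 800 g for 5 minutes and blot for GAPDH, GM130 and TOM20. Substantial GAPDH in the pellet suggests poor lysis, while release of your protein by 1% Triton supports membrane association.

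4. The cell lines may really differ, perhaps in how much active GTPase they have. Imaging the construct in both will help settle that.

The most useful single experiment is to fractionate transfected 293Ts and blot with your antibody, so you see both forms in the same lanes, with the fusion about 27 kDa higher. If the fusion is soluble while the endogenous protein pellets, the construct is the problem. You could then fall back on endogenous staining with a knockdown control, or a small knock-in tag.

If endogenous staining is blank after formaldehyde fixation, the epitope may be masked. Try replacing permeabilization with 30 minutes in 5% SDS, 10 mM Tris, 1 mM EDTA, pH 9.0, then 5 minutes at 95 °C, washing well before blocking. This doesn't work everywhere, so check that the signal disappears on knockdown and that a TOM20 costain survives.

At group meeting, I'd say: "Endogenous protein mostly pellets at 10,000 g in 293Ts, while the overexpressed fusion is diffuse with a perinuclear patch in COS-7s. I'm testing why they differ."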